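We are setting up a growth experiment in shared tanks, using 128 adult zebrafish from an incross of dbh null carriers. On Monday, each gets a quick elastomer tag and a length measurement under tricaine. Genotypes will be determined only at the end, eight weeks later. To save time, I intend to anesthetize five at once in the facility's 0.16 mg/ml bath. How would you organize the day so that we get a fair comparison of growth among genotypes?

The most important change is to halve the tricaine for the entire cohort. Roughly 32 of your fish should be homozygotes, which look normal but are often killed by 0.16 mg/ml. They survive 0.08 mg/ml. With genotyping left until the end, tagging losses could later pass for poor mutant viability, and turning the dose down after the first death would be too late for those already exposed.

Make a liter from 20 ml of buffered 4 mg/ml stock and 980 ml of system water. Book a longer session and take the animals individually. Tag and measure once a fish has rolled over and ignores a light tail pinch while breathing steadily. Never top up the bath for a slow one. Let it recover untagged, and ask your veterinarian about alternatives.

Supervise recovery in fresh water, then inspect the tanks on Monday evening and Tuesday morning. Support for this dose is informal and does not extend to long procedures, so keep handling brief, log recovery times, and save every carcass for genotyping.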